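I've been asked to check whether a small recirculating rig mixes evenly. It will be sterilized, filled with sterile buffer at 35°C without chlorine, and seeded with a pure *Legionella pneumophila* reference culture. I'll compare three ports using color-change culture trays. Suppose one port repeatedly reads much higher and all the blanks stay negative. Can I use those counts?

One persistently high port would make me pause in warm, low-chlorine building plumbing, where false positives can dominate a single location, probably through other bacteria. There I would check random positive wells from every port by qPCR.

This rig, though, holds a pure culture in sterile buffer, and its blanks are negative. The color therefore reflects the organism I added, and confirming its identity would add nothing. I'll read the most probable numbers directly, compare replicates with their uncertainty, and investigate mixing if that port's excess holds.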